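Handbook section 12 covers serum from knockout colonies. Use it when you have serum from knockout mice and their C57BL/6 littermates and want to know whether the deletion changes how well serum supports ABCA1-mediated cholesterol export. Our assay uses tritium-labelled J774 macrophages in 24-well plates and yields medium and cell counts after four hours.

Labelling the whole cAMP-treated signal as ABCA1 efflux could overstate that route roughly tenfold. Of a 10-12% total, expect about 1 percentage point, within a range of 0-2. Even assuming a third, by analogy with human serum, is probably too generous.

1. Remove apoB lipoproteins with 0.4 volumes of 20% PEG 8000. Use 2.8% supernatant, which corresponds to 2% serum.
2. Prepare cells with and without 0.3 mM cpt-cAMP for 16-18 hours, and put every serum on both, at least in triplicate. This step matters most, because most efflux occurs without induction.
3. Calculate 100 × medium counts / (medium + cell counts). Subtract each condition's own serum-free blank, since backgrounds can differ.
4. Report treated minus untreated efflux as the ABCA1 proxy, beside both totals. Keep negative values, because dropping them inflates the mean.
5. Confirm that cAMP raises efflux to lipid-free apoA-I severalfold, since serum may show almost no rise despite good induction.
6. Compare genotypes using animals as replicates, because wells share a serum.

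The expected range comes from one laboratory, so replace it with your own paired values.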